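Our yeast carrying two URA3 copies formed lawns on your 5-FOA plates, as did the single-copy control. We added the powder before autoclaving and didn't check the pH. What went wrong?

The plates almost certainly weren't selecting, since the single-copy control grew as a lawn too. I'd suspect these causes, in order:

1. The pH was too high. 5-FOA works well at about pH 4 or below and poorly near 6. Check a spare plate with a pH strip, and use synthetic medium without neutralizing it.

2. Too little active drug was present. Autoclaving may have cost some activity, and undissolved powder lowers the dose, so add it dissolved and filter-sterilized.

3. The inoculum was too heavy. Thick patches can look like growth, so restreak some to see whether they form single colonies.

For one liter, dissolve 1 g 5-FOA, 6.7 g yeast nitrogen base with ammonium sulfate, 20 g glucose, 50 mg uracil and your usual supplements in 500 mL water at about 50 °C. Check the pH, filter, and mix with 500 mL of autoclaved 4% agar cooled to 55 °C. Store the plates cold and dark.

Test the batch by spotting tenfold dilutions of both strains and a known ura3 mutant for three days at 30 °C. Only the mutant should grow well. If the URA3 strains still do, try a fresh lot of 5-FOA. Expect very few resistant colonies from the two-copy strain unless one recombination event can remove both copies.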